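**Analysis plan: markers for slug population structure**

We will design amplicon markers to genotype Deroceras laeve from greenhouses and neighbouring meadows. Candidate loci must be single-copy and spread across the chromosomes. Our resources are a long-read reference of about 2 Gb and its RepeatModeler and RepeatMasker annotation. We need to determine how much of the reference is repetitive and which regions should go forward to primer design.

The reference annotation lacks a dedicated tandem search, so unmasked sequence cannot be assumed single-copy. In this species' assembly, that workflow misses most tandem DNA and records scarcely any satellites. Tandem Repeats Finder flags an additional quarter or more of the assembly.

We will therefore run it, with documented settings, on a copy hardmasked for interspersed repeats. We will merge its hits with the existing annotation and report their joint coverage as the repetitive fraction. Only regions outside those merged intervals will advance to uniqueness checks and primer design.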